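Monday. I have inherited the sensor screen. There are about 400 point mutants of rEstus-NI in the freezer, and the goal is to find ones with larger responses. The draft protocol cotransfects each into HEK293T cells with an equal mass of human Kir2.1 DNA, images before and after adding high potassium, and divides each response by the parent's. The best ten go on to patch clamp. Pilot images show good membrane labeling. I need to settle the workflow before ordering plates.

The channel is what I most need to change. Kir2.1 alters this sensor directly, probably by packing against its voltage-sensing domain, although binding is only inferred. I should expect the parent to lose about half its response, with a positive midpoint shift.

Would dividing by the parent rescue things? No, because one substitution can make the loss mild or push it to around two thirds. I could end up selecting for Kir2.1 resistance, and patching ten winners will never bring back a good mutant I discarded.

First, I'll try chicken Kir2.2, keeping rat Kir1.1 and human TASK3 in reserve. These should cost about a tenth of the signal or less. That says nothing about how well they hyperpolarize our cells, so I'll titrate DNA against measured resting potential.

Second, I'll clamp the parent and several mutants from −120 to +80 mV, with and without the channel. After normalizing to −120 mV, I'll fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh midpoint and k slope factor. I won't trust parameters from almost flat curves.

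Third, I'll calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). I can proceed if losses and midpoint shifts are small and the mutants keep their order.

Fourth, I'll plot each cell's ΔF against current density at −120 mV. Extra scatter and weaker responses at larger currents would suggest interference. Poor clamp could look similar, so I'd test a nonconducting channel, V302M in the case of Kir2.1. Suppression that persists without current is beyond any series-resistance correction.

If we are stuck with Kir2.1, I'll try A79W in the sensor's S1 helix, which should remove much of the loss, and recheck the curve and kinetics. Any calibration, including 480/400 nm ratios, must then use cells with matching Kir2.1 expression.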